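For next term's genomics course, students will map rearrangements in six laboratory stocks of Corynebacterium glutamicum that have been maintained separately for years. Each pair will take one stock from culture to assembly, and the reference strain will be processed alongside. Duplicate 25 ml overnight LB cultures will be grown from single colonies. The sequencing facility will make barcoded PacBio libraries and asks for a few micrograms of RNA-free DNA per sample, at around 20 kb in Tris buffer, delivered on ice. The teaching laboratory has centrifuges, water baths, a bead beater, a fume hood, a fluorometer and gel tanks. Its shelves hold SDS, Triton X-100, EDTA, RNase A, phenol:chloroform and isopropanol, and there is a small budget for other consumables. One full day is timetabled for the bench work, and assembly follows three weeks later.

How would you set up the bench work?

Getting the cells open is the step most likely to spoil the day. C. glutamicum has thick peptidoglycan beneath arabinogalactan and a mycolic acid layer, and nothing on your shelves digests that wall. SDS and Triton alone will probably release little DNA, however long the students wait. The bead beater would release plenty, but the beating needed for good yield risks taking it well below 20 kb, losing the reads that span the repeats at rearrangement junctions.

Biomass should not be a problem. A billion cells contain a few micrograms of DNA, and 25 ml of overnight culture should hold many times that number, so even partial gentle lysis would suffice. Much more culture would mainly overload the digestion. RNA is manageable with the RNase A, and phenol:chloroform preserves long DNA if mixed by inversion. Single colonies may miss variation within a stock, but they give clean assemblies, and the duplicates and reference will help distinguish shared changes from clone-specific ones.

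Time is tighter, because the digestion must fit into the morning and there is no second session for repeats. I expect two hours with concentrated enzyme to be enough, though this species is fairly resistant and the stocks may differ.

Spend the budget on lysozyme, and have a demonstrator rehearse the extraction on all seven strains before term, moving the digestion to the previous night if yields are poor. On the day, resuspend each pellet thoroughly in about 2 ml of Tris-EDTA with 1% Triton, RNase A and 20 mg/ml lysozyme, and incubate for two hours at 37°C. Add SDS to 1% for thirty minutes at 60°C, extract twice with phenol:chloroform in the hood, and precipitate with salt and isopropanol. Wash the DNA, dissolve it gently in Tris, and check it by fluorometer and gel before it goes on ice. The bead beater can stay switched off.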